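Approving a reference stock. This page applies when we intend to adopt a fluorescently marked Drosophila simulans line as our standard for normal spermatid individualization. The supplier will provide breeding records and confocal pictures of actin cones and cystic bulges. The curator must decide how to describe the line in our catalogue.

1. Require electron microscopy, because fertility, orderly cones and big bulges can conceal defects in roughly half the cysts. That is documented in only one Drosophila mutant, so check this stock directly.
2. Score mature cysts identically in matched unmarked males, because unfinished cysts can mimic failures.
3. Tally membrane enclosure and cytoplasm removal separately, because enclosed spermatids can retain cytoplasm.
4. Reject the stock if either fault clearly exceeds the control. Otherwise, list the counts with "no large defect detected." Without sections, catalogue only fertility and cone appearance.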